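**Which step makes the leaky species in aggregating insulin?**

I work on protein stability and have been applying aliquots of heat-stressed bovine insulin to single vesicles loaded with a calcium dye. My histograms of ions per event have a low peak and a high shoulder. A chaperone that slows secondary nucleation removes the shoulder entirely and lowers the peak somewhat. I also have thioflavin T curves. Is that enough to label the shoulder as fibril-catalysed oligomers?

**Best answer:** No. For now, you can say that the shoulder's activity is abolished and its origin is unresolved. Blocking fibril surfaces leaves primary production running, so total loss should make you suspect that the chaperone neutralises finished oligomers. Your shoulder could be primary, with the partly reduced peak being the real secondary product. Here is how to find out.

1. Collect aliquots from early lag to plateau at several insulin concentrations. Compare inhibited reactions at their own half-times so that a delay does not look like a loss.

2. Take normalised reference histograms A and B from stages where each population dominates. Fit every histogram as H(n,t) = a(t)A(n) + b(t)B(n), where n is ions per event and a and b are event counts. Inspect the residuals, and check that the shapes survive dilution until only 10–20% of vesicles respond, since multiple hits can imitate a stronger species.

3. Plot both counts against fibril mass M. Fit all concentrations together with dO/dt = k₁m^p + k₂m^q·M − k₃O, where O is oligomer abundance, m is free monomer, and p and q are reaction orders. The terms describe primary formation, secondary formation and loss. Constrain m and M with your fibril curves. An early rise that a secondary-dominated fit underpredicts points to primary formation.

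4. Add about 2% fibril seeds and confirm that the lag largely disappears. Secondary products should now dominate, while primary ones become scarce.

5. Use a chemically unrelated secondary-nucleation inhibitor. It should reduce the secondary population and largely spare the primary one.

6. Add your chaperone to preformed aggregates containing both populations and count each. Losing the shoulder here indicates neutralisation, although it proves neither binding nor disassembly.

Label the shoulder only when these tests agree. The approach rests on recombinant Aβ42 and synthetic vesicles, so insulin may behave differently. You will also miss inactive oligomers, and minor routes remain possible.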